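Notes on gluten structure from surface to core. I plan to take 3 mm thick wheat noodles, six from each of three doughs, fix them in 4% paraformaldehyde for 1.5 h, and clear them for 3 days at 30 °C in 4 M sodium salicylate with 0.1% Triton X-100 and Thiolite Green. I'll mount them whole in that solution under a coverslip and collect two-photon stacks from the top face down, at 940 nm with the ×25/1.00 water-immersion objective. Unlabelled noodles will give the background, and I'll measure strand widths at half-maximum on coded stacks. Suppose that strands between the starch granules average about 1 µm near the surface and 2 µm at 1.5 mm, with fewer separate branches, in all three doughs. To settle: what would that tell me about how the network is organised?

Let's start with what the objective assumes: a specimen with a refractive index near water's 1.33. We are giving it 4 M salicylate, at roughly 1.45, and starch-rich material that may still scatter. Near the surface, we can expect a focus roughly 0.4 µm wide and 1.5 µm long. Through 1.5 mm of mismatched material at NA 1.0, spherical aberration becomes severe, probably beyond an ordinary water objective's correction collar.

How much blur would we need? Adding widths in quadrature, about 1.7 µm turns a 1 µm strand into a 2 µm one. Lateral broadening alone may fall short, but the focus could also stretch axially to roughly ten micrometres or more, superimposing neighbouring strands while faint branches disappear. We would see thicker strands and fewer branches in all three doughs, and neither coding nor background subtraction would remove that.

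We should also consider that clearing protocols assume a fixed protein scaffold holds its shape. Here salicylate can swell starch and loosen gluten, and brief fixation may protect the core less. That could contribute, although three days of soaking should even out the reagent itself.

So we could not conclude that the core has a coarser network, and depth-dependent blur is the likeliest explanation for much of the trend. We should cut a cleared noodle across and image its core and edge at the same shallow depth, ideally with an index-matched objective. If the difference vanishes, it was optical. If it persists, and also appears in uncleared cryosections, we have a real structural gradient.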